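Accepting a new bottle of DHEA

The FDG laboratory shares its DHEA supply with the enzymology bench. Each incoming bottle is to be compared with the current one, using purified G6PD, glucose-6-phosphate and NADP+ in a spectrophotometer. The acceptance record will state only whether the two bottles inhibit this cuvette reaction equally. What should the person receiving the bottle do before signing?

1. Keep the standard assay, because the record concerns that very reaction. Predicting FDG metabolism is different: DHEA can raise the tracer's oxidised share in living HT29 cells, and since laboratories' results vary, that work needs its own intact-cell check.
2. Prepare matching dilutions from both bottles, holding solvent constant so that it cannot bias the comparison.
3. Record initial rates at 340 nm and subtract substrate-free blanks to remove background.
4. Divide by the vehicle rate to put both curves on one scale, and sign if they agree within normal assay variation.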